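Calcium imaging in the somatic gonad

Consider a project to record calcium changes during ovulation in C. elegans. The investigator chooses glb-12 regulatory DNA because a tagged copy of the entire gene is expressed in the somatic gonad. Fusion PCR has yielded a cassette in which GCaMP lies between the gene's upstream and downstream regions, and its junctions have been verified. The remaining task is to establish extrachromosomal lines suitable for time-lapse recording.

This cassette needs the native glb-12 introns as well. Without them, the flanks give no usable somatic gonad expression, even if GCaMP contains synthetic introns. The failure is easily misread, because a dark calcium indicator also suggests low calcium. The introns can be delivered as separate molecules, leaving the cassette unchanged.

1. Using genomic template, make one short PCR product for intron 1, another for introns 2 and 3, and a third for intron 4. Purify all three.
2. Prepare a mix containing 2–6 ng/µL of each product, 50 ng/µL of cassette, and 2.5 ng/µL of myo-2p::mCherry. Reduce any carrier DNA to allow for the fragments.
3. Establish several lines, together with controls lacking the fragments.
4. Inspect the somatic gonad in at least ten animals, using the tagged gene as the positive reference. Fluorescence elsewhere does not count.
5. Record only from animals with unmistakable gonadal expression, since arrays are mosaic.

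The controls matter because the size of the improvement has not been measured. For later single-copy insertion, the introns must lie within the inserted construct.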